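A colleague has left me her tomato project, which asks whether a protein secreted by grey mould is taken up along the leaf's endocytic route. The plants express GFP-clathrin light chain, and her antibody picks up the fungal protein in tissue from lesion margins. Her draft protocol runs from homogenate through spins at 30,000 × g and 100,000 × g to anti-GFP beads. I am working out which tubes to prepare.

The tube I must save holds the 30,000 × g pellet. Clathrin persists on plant early endosomes, so cargo-bearing compartments may settle well before tiny coated vesicles do. I'll immunopurify chiefly from that material, keeping detergent out. Even strong bait and cargo bands in the later pellet could yield almost no cargo after capture. I'm borrowing this expectation from limited work on an oomycete infection, so I'll run both pellets over beads once. With tissue amounts matched, cargo recovered and the cargo-to-bait ratio will show whether tomato agrees.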